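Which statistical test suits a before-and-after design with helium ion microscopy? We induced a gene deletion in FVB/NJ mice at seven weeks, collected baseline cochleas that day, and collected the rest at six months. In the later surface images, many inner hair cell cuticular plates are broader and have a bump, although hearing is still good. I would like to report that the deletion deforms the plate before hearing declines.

No test can support that claim yet, because time since deletion is also age. Wild-type FVB/NJ plates can broaden and acquire a small knob by roughly four months, then overhang supporting cells by six, all while the mice hear well. Helium ion imaging shows the exterior, just as scanning EM does, so it can equally confuse this with disease.

The essential addition is a group of six-month-old littermates without the deletion, given the same induction treatment. Image the same cochlear location at the same tilt, record apical area and knobs separately, and let those animals define normal. They also show whether your mice undergo the change at all, which matters because it has been documented in just one colony.

Next, look beneath the bumps with transmission EM of radial sections. An even, dense matrix fits normal aging, even where it overhangs. A plate that is broken up or pushed to the cell border, with the apex bulging into the scala media, indicates pathology. You can then compare affected fractions between the two six-month groups, treating each mouse as a replicate.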